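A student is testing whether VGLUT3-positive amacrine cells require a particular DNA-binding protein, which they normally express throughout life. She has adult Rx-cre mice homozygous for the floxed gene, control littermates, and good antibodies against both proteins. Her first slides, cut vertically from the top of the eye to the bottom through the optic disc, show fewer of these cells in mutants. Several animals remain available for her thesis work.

**Question 1. Why can she not yet conclude that some of these cells manage without the gene?**

They may still possess it. Rx-cre can recombine fully in nasal retina and incompletely in the regions her slides contain. With cell-autonomous action, apparent loss ≈ true loss × fraction recombined. If a third of the lineage escapes, about a third will remain despite an absolute requirement.

**Question 2. How should she sample the next animals?**

She should mark orientation before enucleation, log left or right, and locate complete deletion by staining wholemounts for the DNA-binding protein. This map is needed because the nasal advantage has not been established across colonies. If confirmed, she should take nasotemporal sections near the disc, treat nasal retina as the main test, and match control location and eccentricity. Temporal results should stay separate.

**Question 3. Which stain explains the cells that are left?**

She should apply both antibodies together. A VGLUT3 cell containing the target protein avoided recombination. One without it shows that this type can persist in its absence.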